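Fura-2 imaging is meant to follow calcium inside cells by dividing the signals from two excitation wavelengths. I had assumed that fading cancels, but today's reading says the signals can fade at different rates. The ratio then drifts while calcium stays still, distorting peaks and recovery times.

I also read about a yeast repair assay that divides colonies from a cut plasmid by colonies from a circular one. A circle carrying telomere repeats can fail in Pif1-deficient cells, probably because the repeats hinder its maintenance. Fewer control colonies would flatter repair. Both methods trust a divisor that has behaviour of its own.

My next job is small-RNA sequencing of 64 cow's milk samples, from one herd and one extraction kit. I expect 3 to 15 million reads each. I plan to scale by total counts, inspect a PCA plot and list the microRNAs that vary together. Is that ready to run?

Here too I would be assuming that a divisor keeps pace with its numerator. Library size is my second wavelength, or my control circle. Any microRNAs that fail to keep pace would inherit trends from it, with matching trends inflating correlations and opposing ones lowering them. Unlike the yeast workers, I can't just swap controls, since no single factor suits different slopes.

Many genes in bulk RNA-seq aren't proportional to library size, even when PCA looks clean. I only suspect this for microRNAs, so I'll add a test before running. After scaling, I'll calculate each one's Spearman correlation with log library size, expecting about 95% within ±0.25 if all is well. If either tail is crowded, I'll regress each microRNA's log expression on log library size and build my list from the residuals.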